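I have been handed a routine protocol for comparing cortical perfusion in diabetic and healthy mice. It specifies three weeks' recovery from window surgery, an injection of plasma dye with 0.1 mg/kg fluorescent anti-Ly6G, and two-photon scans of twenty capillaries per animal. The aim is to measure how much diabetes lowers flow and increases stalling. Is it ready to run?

I notice that we would describe the natural disease using only animals whose cells carry a bound probe. Binding can alter a living process, and it needn't alter every group equally. Fluorescent beacons for counting RNA can increase the very transcript they count, probably by stabilising it, in one cell line but not another.

Here the antibody is the beacon and the neutrophil its target. If diabetic capillaries are blocked by adherent neutrophils, loosening them would make diabetes look milder than it is.

The precedent is amyloid mice, where this dose, too low to deplete cells, can raise cerebral flow without doing so in wild-types, probably by reducing adhesion. Findings vary between labs, and diabetes needs its own test. So, not ready. I'll measure flow first and count stalls as stationary shadows in the plasma dye, using those values for the comparison. Antibody goes in last. Rescanning the same capillaries, alongside isotype-injected mice in both groups, should show whether it selectively helps the diabetic animals.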